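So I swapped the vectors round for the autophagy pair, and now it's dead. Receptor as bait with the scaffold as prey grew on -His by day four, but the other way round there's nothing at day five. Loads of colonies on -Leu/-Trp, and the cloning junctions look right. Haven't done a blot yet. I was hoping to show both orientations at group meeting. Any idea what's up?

Most likely the pair just works in one orientation, which is common and doesn't undo your positive. Swapping domains can mask a binding site or leave the activation domain badly placed. The other candidates are that the scaffold is unstable as bait, or that it's held outside the nucleus or represses the reporter. Growth on -Leu/-Trp only tells you both plasmids are there.

Do the blot next, with the working orientation alongside (Myc for bait and HA for prey, if you're using pGBKT7 and pGADT7). Use an alkaline or TCA extraction, since big scaffolds degrade easily. Meanwhile, test each new construct against another known partner to see which is at fault. If the scaffold self-associates, your existing scaffold prey is a ready-made control.

If a fusion is missing or clipped, sequence the whole plasmid, then try just the binding region. If both are intact, respot on -His with less or no 3-AT, if you use it, and leave it for a week beside empty-vector controls to catch a weak signal. If you only tested a few colonies or a pool, patch 50 to 100 individually and compare the fraction growing with as many of each control, since a real pair may respond in only a minority of colonies. Failing that, move the Gal4 domain to the other end of the suspect protein.

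For group meeting, show both orientations with those controls and your colony counts, and say you detect binding in one. Provided the receptor bait stays negative with empty prey, that's a respectable result, and a co-IP would strengthen it more than rescuing the swap.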